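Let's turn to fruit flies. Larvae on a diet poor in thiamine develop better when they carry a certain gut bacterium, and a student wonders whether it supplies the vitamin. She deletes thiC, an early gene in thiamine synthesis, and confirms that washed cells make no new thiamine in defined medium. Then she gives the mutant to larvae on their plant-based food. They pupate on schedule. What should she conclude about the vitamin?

If she says that bacterial thiamine is irrelevant, she may be throwing away the right explanation. ThiC provides just one building block. Food can contain a form of that block, called HMP, which the mutant may import and finish into thiamine. Her defined medium never offered it that chance, and repeating the experiment won't expose the difference.

She should delete thiE, whose enzyme joins the building blocks, in frame in the same parent. Then she compares all three strains in larvae. She also incubates each with and without a harmless dose of HMP, measuring thiamine and benefit to larvae, with solvent and HMP-only controls.

Suppose only the thiE deletion delays development, and HMP restores production in the thiC mutant but not the thiE mutant. Outside precursor is then the probable explanation. If both deletions delay development, internal synthesis is likely. If neither does, bacterial thiamine is probably dispensable on this food.

Finally, she complements thiE, compares gut colonization, and measures HMP and thiamine in the vials. Bypass is only a possibility until tested, so today she can claim just that thiC is dispensable.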